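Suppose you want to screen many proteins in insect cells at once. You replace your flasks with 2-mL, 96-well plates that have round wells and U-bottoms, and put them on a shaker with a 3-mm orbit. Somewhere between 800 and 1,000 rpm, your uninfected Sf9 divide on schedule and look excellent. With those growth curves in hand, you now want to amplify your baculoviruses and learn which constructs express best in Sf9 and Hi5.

Turn that shaker up to about 1,200 rpm, and leave it there even while amplifying virus. Gentler shaking feels safer, but cells sink in proportion to their diameter squared. Hi5 are big already, and Sf9 become big once infected, so both can settle at your old setting and make results unreliable. We owe this number to just one laboratory, so confirm it on those larger cells. Stop the shaker, look straight away for sediment, and see whether resuspending raises the count near the surface. If it does, they were sinking.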